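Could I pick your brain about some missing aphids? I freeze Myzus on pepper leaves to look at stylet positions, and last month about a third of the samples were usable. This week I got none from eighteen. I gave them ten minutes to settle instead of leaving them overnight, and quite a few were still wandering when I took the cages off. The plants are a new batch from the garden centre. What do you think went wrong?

Ten minutes was almost certainly too short. Freshly moved Myzus spend a while walking and making brief, shallow probes, and often take an hour or more to reach the phloem. With so many still wandering, even the stationary ones probably had little or no stylet in the leaf. Go back to leaving them overnight, using young wingless adults on the leaf underside, and cage about twice as many as you need.

The new plants are the other real suspect. Garden centre peppers may have been treated with insecticides, some of which, such as flonicamid, stop feeding well before they kill. Ask the supplier, but don't rely on washing, because it won't remove a systemic product.

To tell the two apart, cage ten aphids on each of two or three new plants, and the same on old or known untreated ones. Put a little foil or water-sensitive paper beneath them to catch honeydew. If both groups are settled and producing droplets by morning, it was the timing. If only those on the new plants are restless, dry or dead, replace the plants. If neither group settles, check the colony's health and whether handling is injuring them. I'd sow some untreated pepper now, as it takes about six weeks to be usable.

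On the next run, remove the cages at least half an hour before freezing, since that disturbance can itself make aphids withdraw. Choose ones sitting still with the rostrum against the leaf and antennae laid back, ideally producing honeydew. Avoid breathing on them or jolting the leaf, and keep your freezing method as it was last month.

Check five or six samples before processing a full batch. If aphids that were clearly feeding still leave no stylets, look for empty salivary sheaths reaching the veins, which would suggest that you are losing them during freezing.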